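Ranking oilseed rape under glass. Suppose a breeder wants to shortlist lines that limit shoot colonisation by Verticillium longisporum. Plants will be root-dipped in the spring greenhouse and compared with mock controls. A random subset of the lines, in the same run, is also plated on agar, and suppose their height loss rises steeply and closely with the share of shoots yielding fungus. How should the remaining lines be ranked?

Stunting is a poor guide where it fails to track the fungus. This happens in winter and spring Arabidopsis Bur × Ler families, in which greater colonisation accompanies less stunting, probably through a shared tie to development time. Here, the plated subset shows stunting rising strongly with colonisation in the same material and season, in the direction usual for greenhouse Brassica. The ordinary reading therefore applies. Divide each line's mean inoculated height by its mean mock height, sort the ratios, and shortlist the lines with the highest values.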